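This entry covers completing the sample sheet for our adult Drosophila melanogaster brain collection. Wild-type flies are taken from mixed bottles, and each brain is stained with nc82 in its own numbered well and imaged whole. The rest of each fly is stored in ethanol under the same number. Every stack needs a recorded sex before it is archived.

When only a brain survives, glomerular size can mislead, and the protocerebral arch, ring and lateral junction are better guides. Here each body is available, so sex it in the ordinary way.

1. Match the tube to the stack, because the number links body and brain.
2. Examine the genitalia under a stereomicroscope, since males have dark claspers and females have a pointed ovipositor.
3. Check the forelegs for confirmation, because only males have sex combs.
4. Record the answer. Brain measurements are unnecessary because the body settles the question.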